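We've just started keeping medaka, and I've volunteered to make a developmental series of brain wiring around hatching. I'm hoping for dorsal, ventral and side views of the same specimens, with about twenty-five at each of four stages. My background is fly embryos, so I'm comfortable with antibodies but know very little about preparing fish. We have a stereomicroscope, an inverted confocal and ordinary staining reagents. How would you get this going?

I'd use whole-mount acetylated tubulin staining, piloted on ten hatchlings first.

1. Collect eggs daily, remove their filaments and raise at 26 to 28°C. Hatching takes roughly 7 to 10 days and varies, so use Iwamatsu stages, perhaps 36, 38, 39 and 40. Check approval requirements for hatched fish.

2. Anaesthetise in tricaine and fix in 4% paraformaldehyde for four hours at room temperature. The chorion is tough, so remove it first with hatching enzyme, or puncture it, fix and peel with forceps.

3. Bleach in 3% hydrogen peroxide with 0.5% KOH until the eyes pale. Some reflective pigment may remain.

4. Permeabilise with 10 µg/ml proteinase K, testing 15 to 45 minutes, then refix for 20 minutes.

5. Block in PBS with 5% serum, 1% DMSO and 0.5% Triton. Use primary at 1:500 for three days and secondary for two at 4°C, washing for several hours after each, far longer than for flies.

6. Mount in 1% low-melting agarose in a glass-bottomed dish, with the surface of interest downwards. Image at 10x or 20x, then free the fish and remount for each view.

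Keep specimens in numbered wells and image ventrally last, so you can remove obstructing jaw and yolk. If the eyes block side views or deep tracts stay dim, dissect out the brains before staining. Three hundred stacks could take 75 hours, so check whether resliced dorsal stacks give adequate side views.

A zebrafish shortcut might spare you a hundred dissections. In place of steps 2 to 4, fix anaesthetised, chorion-free fish overnight at 4°C in 2% trichloroacetic acid in PBS with 1% Triton. Wash, rock in 1 mg/ml collagenase in PBS for 10 to 20 minutes, wash again and swirl gently to free the brains. It may not work in medaka, so check for intact brains and continuous tracts at each stage before committing to a fixative.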